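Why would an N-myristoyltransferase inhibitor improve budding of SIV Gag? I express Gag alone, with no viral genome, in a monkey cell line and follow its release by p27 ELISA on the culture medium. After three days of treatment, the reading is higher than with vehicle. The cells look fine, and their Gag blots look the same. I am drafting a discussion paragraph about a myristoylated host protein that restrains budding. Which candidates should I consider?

First find out whether you have more particles, because p27 ELISA also counts soluble Gag. With HIV-1 Gag in macrophage-like cells, inhibiting myristoylation can raise supernatant p24 about threefold while particles become undetectable, apparently because unassembled Gag still gets out. That evidence is narrow, so test whether it holds for SIV.

Use a dose that reduces clickable myristate incorporation without reducing measured viability. Clear the medium at 3,000 g for 10 minutes and keep an aliquot for total p27. Spin the remainder through 20% sucrose at roughly 120,000 g for one hour at 4°C, and blot equal proportions of the pellets for Gag. Express total, pelleted and cellular Gag as treated divided by matched vehicle.

If the total rises, the pellet falls and cellular Gag stays level, the likely explanation is blocked assembly with soluble release. Assay the layer above the cushion to confirm it. If a pellet is blank, spiking treated medium with vehicle medium should restore the band. Look for a host restraint only if pelleted Gag also rises.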